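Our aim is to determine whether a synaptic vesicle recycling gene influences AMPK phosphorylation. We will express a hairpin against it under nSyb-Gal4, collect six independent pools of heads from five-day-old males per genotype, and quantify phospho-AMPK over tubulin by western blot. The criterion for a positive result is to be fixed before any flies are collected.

The primary comparison will be with a background-matched non-targeting hairpin, also driven by nSyb-Gal4 and run on the same gels. Such a hairpin roughly doubles phospho-AMPK in male heads despite having no fly target, so a test against driver-only flies could come out positive for an irrelevant gene. We will report the ratio of knockdown to non-targeting signal with its confidence interval. If the two groups are similar, the gene's role will remain undecided. We will declare a positive result only if the knockdown is clearly higher than this control.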